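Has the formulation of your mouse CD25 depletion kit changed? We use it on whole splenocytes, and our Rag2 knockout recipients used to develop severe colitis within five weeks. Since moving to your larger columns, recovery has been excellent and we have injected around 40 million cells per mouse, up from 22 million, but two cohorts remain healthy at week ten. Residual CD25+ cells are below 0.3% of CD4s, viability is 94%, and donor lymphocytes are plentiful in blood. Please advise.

The higher dose is the first suspect, so return to about 22 million cells (roughly 3 million CD4s). At 40 million, the conventional CD4 pool can be large enough to generate many new Tregs with help from the transferred B cells. Together with the CD25-negative Foxp3+ Tregs that depletion spares, these can prevent colitis. Your depletion, viability and engraftment look fine, although a formulation change would need checking against your lot numbers.

The larger columns may also be passing CD25-low Tregs. Stain the product for Foxp3, and confirm that your CD25 detection clone is not blocked by the depletion antibody. If carryover is high, reduce the load or add a second column.

Check Foxp3 in the current recipients' blood and confirm protection by histology. The dose threshold may vary between facilities, so compare 22 and 40 million cells from one preparation, adding 22 million from the old columns to separate dose from column. If all stay healthy with few Tregs, investigate changes in recipient microbiota, particularly Helicobacter status.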